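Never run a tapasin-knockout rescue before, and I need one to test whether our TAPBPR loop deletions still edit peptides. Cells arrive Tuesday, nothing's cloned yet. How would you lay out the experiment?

I'd run a transient rescue with surface HLA staining, paired with a peptide loading assay, using TAPBPR's luminal domain fused to the HLA-G transmembrane domain. With its native anchor and tail, TAPBPR stays largely in the ER and Golgi, where even the editing-defective TN6 mutant rescues HLA-A\*02:01, probably by chaperoning nascent molecules. A deletion that can't edit could therefore look normal. The chimera reaches the surface, and its rescue depends on binding folded HLA, which editing requires. Allow about three weeks for first data.

Order DNA, antibodies and an allele-matched fluorescent peptide now. You need empty vector, tapasin as the positive control, and chimeras of wild type, TN6 (E205K, R207E, Q209S, Q272S) and your deletions, all in one backbone with a GFP reporter. Add native wild type and TN6 for comparison. Give every TAPBPR construct the same tag after the signal peptide, and choose a peptide dye that is distinguishable from GFP.

On Tuesday, start expanding the cells, then test for mycoplasma and freeze early vials. Once they recover, stain knockout and parental cells with W6/32 and an allele-specific antibody, such as BB7.2 for HLA-A2. You want a severalfold drop in the knockout, and tapasin-independent alleles can mask that in the W6/32 signal.

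Pilot the controls first, since the pattern may differ with your cells and allele. For 293-type cells, start with 1 µg total DNA per well of a 12-well plate, trying 50, 200 and 1,000 ng of construct topped up with empty vector, since excess TAPBPR can retain HLA. At 24 to 48 hours, stain on ice and collect 10,000 live GFP-positive cells. Expect less rescue than with tapasin. Once the wild-type chimera rescues and chimeric TN6 sits near empty vector, test the deletions in three independent transfections, reporting percent of wild-type chimera rescue above empty vector at matched GFP. Blot and surface stain for the tag so that an unstable or retained deletion isn't scored as inactive.

For editing itself, give cells expressing the chimeras 10 nM to 1 µM peptide for 15 to 60 minutes at 37°C, and compare below saturation at matched surface tag. Use the parental cells, which have more HLA to load. Normal rescue with poor loading points to an editing defect. If the wild-type chimera barely rescues, or chimeric TN6 rescues too, rely on the loading assay, or use fluorescence polarization with purified ectodomains.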